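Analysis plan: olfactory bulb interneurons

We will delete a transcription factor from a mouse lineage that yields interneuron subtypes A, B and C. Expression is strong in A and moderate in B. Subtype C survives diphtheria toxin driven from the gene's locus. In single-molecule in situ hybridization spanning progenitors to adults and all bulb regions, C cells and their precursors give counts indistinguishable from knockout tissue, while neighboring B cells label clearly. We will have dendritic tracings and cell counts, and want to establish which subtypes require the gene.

Rationale. Survival after ablation can mislead when the spared cells express a gene weakly, making too little toxin to die but enough factor to influence their form. Deletion may then shift them in the same direction as their relatives. Here, transcript has been measured directly with a sensitive assay across ages and regions. Subtype C matches the knockout background, and labeling in adjacent cells shows that the assay worked. We will therefore treat C as negative and predict no direct effect of deletion.

Primary analysis. We will compare soma area, total dendritic length and branch number between knockouts and littermate controls in A and B. Tracing will be blind to genotype, with subtype confirmed by independent markers and fields matched for position. Each outcome will be modeled with genotype as a fixed effect and animal as a random effect. Cell densities will show whether neurons have been lost.

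Comparison population. Subtype C will undergo the same analysis as a negative control, with differences reported alongside confidence intervals. No further expression measurements are needed.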